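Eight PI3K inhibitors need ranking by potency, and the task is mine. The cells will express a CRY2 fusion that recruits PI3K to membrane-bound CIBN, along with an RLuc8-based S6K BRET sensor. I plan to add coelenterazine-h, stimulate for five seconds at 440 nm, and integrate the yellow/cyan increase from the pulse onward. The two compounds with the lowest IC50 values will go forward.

The 440 nm pulse lands while RLuc8 is turning over coelenterazine-h. Five seconds of that light dims the reaction for up to two minutes and gives an ERK sensor a ratio increase with no switch present. The dimming needs no sensing domain, so my S6K sensor could well be affected. Any false increase would enter my integral and look like signaling that resists inhibition, which could distort the IC50 values and reorder close competitors.

I will stimulate through a 490 nm filter that shuts out 440 nm. One 100 ms pulse at 55 µW/cm² is a workable start for activating S6K, and I will check that it moves mCherry-labeled CRY2 to the membrane.

Before using any compound, I will pulse cells carrying only the sensor, with substrate present, and inspect cyan, yellow and their ratio from baseline through the next three minutes. If the ratio budges, I will weaken the pulse and redo both checks. With recruitment intact and that trace flat, I will run the dilution series, normalize to vehicle and advance the two most potent inhibitors.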